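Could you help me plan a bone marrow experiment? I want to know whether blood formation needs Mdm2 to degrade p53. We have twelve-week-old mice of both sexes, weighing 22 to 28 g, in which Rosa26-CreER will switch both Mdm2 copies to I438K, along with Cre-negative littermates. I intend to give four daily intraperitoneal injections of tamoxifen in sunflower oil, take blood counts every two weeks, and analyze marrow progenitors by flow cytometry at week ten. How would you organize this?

Change the injection route, because your mutants are unlikely to reach week ten on this plan. In adults of this genotype, intraperitoneal tamoxifen in sunflower oil causes diarrhea, gut damage and weight loss to humane endpoints. Your Cre-negative littermates would stay well, tempting you to blame the mutation alone. Yet the same doses under the skin switch the allele efficiently and let p53 accumulate, with essentially normal weight and gut histology. Controls without the mutation cannot expose harm that takes both mutation and procedure.

1. Take baseline blood counts and confirm that every mouse weighs over 20 g.

2. Inject tamoxifen subcutaneously, giving 3 mg on day 1 and 2 mg on each of days 2, 3 and 4. Treat the controls identically.

3. Weigh the mice daily around induction, and apply your approved humane endpoints throughout.

4. Set aside a few mutants for an early measurement of Mdm2 recombination and p53 in marrow. This tells you what the tissue looks like at the start.

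5. Include plasma lipase and liver enzymes when you bleed. Expect persistently raised lipase, which signals pancreatic damage, and a mild, passing rise in liver enzymes. Mice that look healthy still have a phenotype, and you should interpret the counts with that in mind.

6. Examine the males for hernias. Some reach humane endpoints from these about two months after induction, regardless of genotype, so allow for losses before your harvest.

7. At week ten, measure recombination again in the marrow you use for flow cytometry. Unswitched cells may repopulate a tissue, in which case normal progenitor numbers would say little about the lost function.

Book the cohort for subcutaneous induction, and base your conclusion on marrow shown to be still switched at harvest.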